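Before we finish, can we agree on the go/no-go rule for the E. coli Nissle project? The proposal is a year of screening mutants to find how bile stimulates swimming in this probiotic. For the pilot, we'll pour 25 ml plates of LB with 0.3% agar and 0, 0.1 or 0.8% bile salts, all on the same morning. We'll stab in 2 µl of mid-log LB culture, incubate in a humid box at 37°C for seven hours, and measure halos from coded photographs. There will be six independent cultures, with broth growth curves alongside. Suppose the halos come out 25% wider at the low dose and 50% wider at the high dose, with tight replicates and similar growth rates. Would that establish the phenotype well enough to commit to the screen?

A halo reflects growth, swimming, chemotaxis and the physical properties of the plate, so I need to work out which of these bile could be changing. Faster growth is the obvious alternative, but similar broth growth rates make it a poor explanation for a 50% increase. Equal volumes poured on one morning and a humid box make uneven drying unlikely. Coded photographs and six independent cultures deal with measurement bias and a freak culture. I would believe that bile widens the halos.

I am less sure that the extra width would be swimming. Bile salts are surfactants, and these are fresh, wet plates. Some of a 2 µl inoculum can well up around the stab, and lower surface tension could help those cells spread across the top, passively or by swarming. From above, that could look like a wider swimming halo. It could also increase with dose, replicate tightly and leave broth growth unchanged, so none of the proposed controls excludes it.

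Would a nonmotile mutant settle this? It would expose passive spreading, but swarming also needs flagella, so a mutant that stayed put would not prove that swimming had improved. It is more direct to look at where the advancing cells are. Even a front within the agar could move faster because bile changes the gel or the nutrient gradients the cells follow. Watching cells in liquid would remove the plate from the question.

I cannot say that an artefact will occur, and bile may really stimulate swimming. But a few days of checking is small against the risk of spending a year finding genes for surface spreading, and I'm confident that the halos alone are insufficient.

I would make the result a go only if inspection through the depth of the pilot plates shows that the wider front lies within the agar, and tracking of cells grown with and without bile shows a reproducible change in liquid that favours spreading, whether in speed, motile fraction or tumbling. Otherwise, I would hold the screen.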